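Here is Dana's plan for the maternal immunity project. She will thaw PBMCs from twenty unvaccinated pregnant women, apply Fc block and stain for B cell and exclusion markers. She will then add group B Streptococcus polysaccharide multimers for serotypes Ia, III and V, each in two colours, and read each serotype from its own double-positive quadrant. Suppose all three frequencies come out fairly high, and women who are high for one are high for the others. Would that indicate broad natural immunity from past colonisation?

Review: That result would not be enough, because the three quadrants could contain largely the same cells. These sialylated multimers stain a substantial population of human blood B cells with more than one serotype, and exclusion markers and paired colours do not remove it. The binding is due in part to Siglecs, especially Siglec-9. A woman with many such cells would score high three times over, producing just the correlation that Dana proposes to interpret as immunity.

The most important revision is to the analysis. With six distinct probe colours, she should define an Ia cell as positive for both Ia colours and negative for all four III and V colours, and define the others likewise. Cells binding several serotypes belong in a fourth category, reported but never added to the other three.

The staining needs one insertion. Following the Fc block and surface antibodies, she should treat with anti-Siglec-9 (R&D Systems MAB1139-100) at 10 µg/mL in FACS buffer. The multimers come next, at 2.5 µg/mL for 30 minutes on ice. She should expect the fourth category to become smaller without necessarily vanishing. Its remaining members might bind through other receptors or see a shared epitope or contaminant, so they are not evidence of broad protection.

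She should also run one donor in triplicate conditions at the outset: unblocked, treated with 10 µg/mL isotype control, and blocked. Loss of multi-serotype cells specific to the blocked tube would implicate Siglec-9 in these samples. The same loss with isotype would suggest a non-specific effect of antibody. No loss would leave open other Siglecs, a different source or a failed block. The single-serotype frequencies in these tubes will show whether blocking changes her answer at all, given that the revised gate already rejects mixed cells.

I recommend approving the plan with these changes. Dana should recalculate the correlation from exact-pair frequencies, and pursue the link with colonisation if the pattern is still there.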